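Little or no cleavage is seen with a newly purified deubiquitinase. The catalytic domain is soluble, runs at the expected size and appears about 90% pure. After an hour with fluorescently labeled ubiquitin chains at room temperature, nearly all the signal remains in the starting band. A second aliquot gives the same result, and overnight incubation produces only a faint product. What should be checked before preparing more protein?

Check first that the catalytic cysteine is reduced and that the substrate suits the enzyme. Assuming it is a cysteine DUB, preincubate it for 15 minutes with 10 mM fresh DTT in 50 mM Tris, pH 7.5, and 100 mM NaCl. Then test 0.1, 1 and 5 µM enzyme against about 2 µM chains at 37 °C, sampling at 10, 60 and 180 minutes. Run labeled and unlabeled chains side by side, with a known active DUB as a control.

If that alone restores activity, oxidation or assay conditions were the problem. Otherwise, consider these causes in order:

- The linkage or length may be wrong. Try a linkage panel, ideally as tetramers, because some DUBs barely cut diubiquitin.

- The label may interfere. If only unlabeled chains are cut, remove free dye, reduce the labeling density, or move or change the label. FlAsH, for example, impairs USP54, so use TAMRA maleimide for that enzyme.

- The buffer may carry an inhibitor. NEM and iodoacetamide act irreversibly, but leached nickel can be removed with EDTA and desalting. For a JAMM metalloprotease, omit EDTA because it needs zinc.

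- The construct may be incomplete or inactive. Sequence the plasmid, compare its boundaries with a predicted structure, and check whether it needs a partner or phosphorylation. USP1, for example, needs UAF1, and USP7 needs its C-terminal region for full activity.

The quickest way to separate enzyme problems from substrate problems is a ubiquitin propargylamide probe. Incubate with a twofold to fivefold excess for an hour and look for a shift of about 8 kDa by Coomassie staining. A near-complete shift points to the substrate, while a small shifted fraction suggests mostly inactive protein. No shift is less conclusive, since JAMMs and some linkage-specific DUBs don't react. In that case, check for soluble aggregates by gel filtration.

If nothing helps, move to a longer construct or insect cell expression. Make a catalytic mutant alongside it, because your faint overnight product could come from a contaminating protease.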